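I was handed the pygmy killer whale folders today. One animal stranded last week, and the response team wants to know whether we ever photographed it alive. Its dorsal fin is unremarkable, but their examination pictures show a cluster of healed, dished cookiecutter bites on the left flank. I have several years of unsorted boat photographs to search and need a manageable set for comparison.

Most people would start by filtering for close broadside fins. But I am looking for dents, and those can show more clearly at a slant, probably through shading. That filter might remove my only match. I'll keep anything with readable detail, even if the animal is far off or heading away, and rank it by focus and contrast. Angle and fin visibility get their own columns, used only for fin work. Since the advantage is just an observation, I'll follow known scars through a few surfacings to see where they become unreadable.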